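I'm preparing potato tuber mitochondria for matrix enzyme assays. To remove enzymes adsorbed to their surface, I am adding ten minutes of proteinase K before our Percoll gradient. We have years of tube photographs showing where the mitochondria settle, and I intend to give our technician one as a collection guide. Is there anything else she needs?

Collecting at the familiar height assumes that digestion leaves buoyancy unchanged, yet it can make intact mitochondria denser, probably by freeing them from light membranes of other organelles. In Acanthamoeba, the band drops from 25%/35% to 35%/50% Percoll. Potato may behave differently, so have her check.

She should add a denser isotonic layer beneath your normal gradient and spin digested and undigested portions together. Have her save the customary position and the deeper interface separately, then locate the mitochondria with a marker. Test protease protection before dismissing a low band as damaged.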